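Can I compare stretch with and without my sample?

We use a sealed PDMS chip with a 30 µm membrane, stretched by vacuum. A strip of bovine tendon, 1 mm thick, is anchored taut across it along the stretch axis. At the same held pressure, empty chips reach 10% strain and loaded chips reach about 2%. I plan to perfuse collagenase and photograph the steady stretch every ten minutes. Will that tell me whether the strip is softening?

Yes. Static images fail when tissue, such as a soft epithelium, adds too little stiffness to change the chip's stretch. Then you would time recoil against a cell-free baseline, checking it on your own chips because results vary between labs. Your tendon cuts strain from 10% to 2%, so it clearly carries much of the load.

Go ahead with the photographs. Keep the pressure identical, let strain settle and calculate (L − L₀)/L₀ from landmark spacing. Include an untreated strip and check that the anchors hold. Softening will move strain toward the empty chip's value.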